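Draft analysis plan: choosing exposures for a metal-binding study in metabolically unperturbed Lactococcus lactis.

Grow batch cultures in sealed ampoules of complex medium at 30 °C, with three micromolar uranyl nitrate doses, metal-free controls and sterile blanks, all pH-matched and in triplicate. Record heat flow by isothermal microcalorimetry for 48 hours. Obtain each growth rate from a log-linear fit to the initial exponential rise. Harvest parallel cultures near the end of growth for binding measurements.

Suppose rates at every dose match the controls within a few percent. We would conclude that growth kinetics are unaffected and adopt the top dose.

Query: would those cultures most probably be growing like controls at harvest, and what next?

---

The matched pH and sterile blanks deal with acidity from the stock and abiotic heat, and micromolar nitrate is negligible. Oxygen running out in sealed ampoules matters little to a fermenter and applies to the controls too. So I'd believe that the initial rates agree.

But the fit describes the first part of growth, and you harvest at the end. Is the exposure the same at both times? Early on, the medium is near neutral, and much of the uranyl should be tied up by phosphate, carbonate and organic ligands. Lactococcus then produces lactic acid and lowers the pH substantially, which changes uranyl speciation and may make it more available. Matching the starting pH doesn't prevent that. Meanwhile, the cells have had hours to accumulate metal and are increasingly burdened by acid and the depletion of preferred nutrients.

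Growth in complex medium also needn't follow a single exponential. A later, slower phase can have different limitations, so uranyl could leave the first slope untouched and still alter the later rate, peak heat flow or yield. Triplicates would only make the early agreement more precise. Complexation might keep the metal harmless throughout, but your fit cannot distinguish that from a delayed effect.

I therefore wouldn't assume control-like growth at harvest. My expectation, with moderate confidence, is that the top dose will diverge later despite the matching start.

Fortunately, you will already have the data to decide. Before adopting a dose, compare the full traces through harvest, plotting heat flow against cumulative heat so that simple lag differences drop out and changes in later rate or total heat show up. Then choose the highest dose that still tracks the controls at that stage. If none does, lower the dose or harvest before the curves separate.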